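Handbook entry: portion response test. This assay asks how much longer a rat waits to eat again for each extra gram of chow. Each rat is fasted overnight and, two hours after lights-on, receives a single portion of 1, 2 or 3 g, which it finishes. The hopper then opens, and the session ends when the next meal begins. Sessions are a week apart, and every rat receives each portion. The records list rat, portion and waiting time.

Rats often begin a meal while earlier food remains in the gut, so in continuous feeding records meal size is a poor guide to fullness. Those records need earlier meals carried forward with an emptying model. Here, each session contains one portion after an overnight fast, so there is essentially nothing to carry forward, and the usual regression on grams eaten is right.

1. Use portion weight as the predictor. Starting from empty, it is a good approximation of fullness when eating stops.
2. Measure the wait from the end of the portion to the start of the next meal. This keeps the longer eating time for large portions out of the response.
3. Fit `wait ~ grams + (1 | rat)`. The random intercept allows for repeated tests on each animal.
4. Report the slope with its confidence interval, since it gives the extra delay per gram. Plot the data to check that a line is adequate.
5. Describe the result as applying to fasted rats in the light phase, because freely fed rats may behave differently.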